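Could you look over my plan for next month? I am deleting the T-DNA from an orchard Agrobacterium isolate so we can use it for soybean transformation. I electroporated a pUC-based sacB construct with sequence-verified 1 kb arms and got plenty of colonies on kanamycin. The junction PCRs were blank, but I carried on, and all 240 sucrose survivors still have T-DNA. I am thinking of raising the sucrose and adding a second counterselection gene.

Both changes act after integration, and you have no evidence of integration. Plate untransformed cells on kanamycin and spectinomycin today, since native resistance could explain your colonies.

Then rebuild on a borderless pVS1 backbone. Some strains give no crossovers with a short-lived donor, and replication should widen the opportunity. Keep your arms beyond the outermost borders. If the isolate is spectinomycin sensitive, insert that resistance gene and sfGFP between them, inside direct FRT repeats. Put sacB, eforRed and another resistance gene on the backbone. You need the colors because free plasmid also confers resistance.

Select transformants, then grow about eight separately overnight without antibiotics so they can shed the plasmid. Spread them on M9 containing spectinomycin and 10% sucrose. Restreak those that are green and never turn red, and confirm them with primers outside both arms.

Finally, excise the cassette with an unstable Flp plasmid, cure that plasmid and sequence the genome. One FRT scar will remain. Success rates are not established, so let your first plates guide how many you pour.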